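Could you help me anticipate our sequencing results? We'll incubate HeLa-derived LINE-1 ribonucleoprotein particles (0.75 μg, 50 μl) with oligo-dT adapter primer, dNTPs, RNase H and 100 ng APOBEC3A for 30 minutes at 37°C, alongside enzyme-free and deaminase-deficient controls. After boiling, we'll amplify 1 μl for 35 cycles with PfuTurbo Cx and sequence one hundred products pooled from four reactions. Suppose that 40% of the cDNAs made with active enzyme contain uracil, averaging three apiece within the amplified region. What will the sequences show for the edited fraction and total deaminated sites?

Your sequences will reflect the starting cDNAs provided that edited and unedited molecules amplify equally and you sample enough independent templates.

Uracil could bias amplification, because ordinary Pfu stalls at it and would selectively lose the edited molecules. PfuTurbo Cx is engineered to read through uracil and insert adenine opposite it, so three per template should impose little penalty. Your templates are also single first-strand cDNAs, with no unedited complementary DNA strand to halve the signal. Essentially every descendant of an edited molecule will carry its changes.

I would also consider whether 35 cycles from 1 μl might leave you sequencing copies of a few founders. What matters is the number of starting molecules, rather than the cycle count. With 1,000 amplifiable cDNAs across the four reactions, one hundred reads would contain roughly five duplicate pairs, which would barely affect the estimate. Serious distortion would need a pool of around a hundred founders or fewer. Each aliquot represents 15 ng of your preparation, and although only a small part of that is active LINE-1, such a severe bottleneck is unlikely if the reactions give reproducible products. Duplication would also mainly add scatter, without systematically favouring edited molecules. You can spot it in your existing data as products sharing both an editing pattern and a poly(A) junction, bearing in mind that hotspots can be hit independently.

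You should therefore see about 40 edited products out of 100, carrying about 120 deamination events in total. Sampling alone gives rough ranges of 30 to 50 products and 85 to 155 events, with fewer distinct positions because favoured sites will recur. The changes will read as C to T on the cDNA strand, or G to A on the LINE-1 sense strand, mostly at cDNA TC motifs. Both controls should show only occasional background changes.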